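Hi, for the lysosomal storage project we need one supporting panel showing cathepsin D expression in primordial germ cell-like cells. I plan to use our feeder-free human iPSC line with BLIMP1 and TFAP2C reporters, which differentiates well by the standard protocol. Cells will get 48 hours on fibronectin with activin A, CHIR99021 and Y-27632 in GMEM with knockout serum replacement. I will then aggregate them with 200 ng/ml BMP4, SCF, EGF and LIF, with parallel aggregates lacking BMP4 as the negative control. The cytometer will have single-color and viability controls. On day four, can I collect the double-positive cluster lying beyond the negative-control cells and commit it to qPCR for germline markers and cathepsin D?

The sorter will register events that are bright in both reporter channels, so I need to consider what, other than a germ cell-like cell, could land there. The induction itself is the established route through an incipient mesoderm-like state, this line performs well in it, and day four is a normal time to find a distinct double-positive population.

Dying cells from aggregates can fluoresce in both channels, but the viability stain removes them. Spillover from one bright reporter could mimic the second, which the single-color controls handle. Lysosomal storage material can also be autofluorescent, but nothing here says this reporter line has a storage defect, and its baseline fluorescence will show in the aggregates lacking BMP4.

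BMP4 also induces somatic cells that the negative control won't represent. Amnion-like cells can express TFAP2C and endoderm-like cells can express BLIMP1, but strong expression of both in a discrete cluster is characteristic of the germline fate in this system. Two single-positive cells stuck together could imitate that, although ordinary singlet gating excludes most such pairs. The planned germline qPCR then tests the identity of the very material I collect, independently of fluorescence.

The cathepsin D signal will reflect transcripts from everything in the tube. Since the gene is broadly expressed, a few contaminating cells would contribute something, but they would need far higher expression than the sorted cells to account for a robust signal. There are no feeders to contribute RNA, and I have little reason to expect germ cell-like cells to lack a common lysosomal protease. The panel only needs to show expression, with no claim about germline specificity or enzyme activity.

I see little risk of collecting the wrong population, so I will sort the live, single, double-positive cells on day four and commit them to qPCR as planned.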